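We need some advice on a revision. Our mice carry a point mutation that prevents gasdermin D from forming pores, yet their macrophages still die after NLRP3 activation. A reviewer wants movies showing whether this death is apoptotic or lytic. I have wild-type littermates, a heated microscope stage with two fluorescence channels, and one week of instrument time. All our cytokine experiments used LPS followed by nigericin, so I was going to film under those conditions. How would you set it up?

Make the movies with 5 mM ATP, and keep nigericin for the biochemistry. Without working gasdermin D, nigericin-treated macrophages can swell as though necrotic while their apoptotic caspases are running, probably an osmotic side effect. Your reviewer could be shown the wrong kind of death. This has not been consistent across laboratories, so spend your first session comparing both triggers.

Give mutant and littermate cells 100 ng/mL LPS for three hours, with a caspase-3/7 substrate and 0.1 µg/mL propidium iodide present for the final two. Start recording before ATP goes in, then capture frames immediately and every few minutes, continuing beyond two hours. Include ATP plus an NLRP3 inhibitor, and don't score brief blebbing as death.

Expect substrate fluorescence in pyroptotic cells as well. What separates the fates is how long it precedes propidium iodide entry, so measure that interval per cell, using littermate cells to define simultaneous onset. A clear lead with shrinkage and fragmentation indicates apoptosis, regardless of later rupture. Simultaneous onset with swelling indicates primary lysis. Show discordant cells as a separate, ambiguous category.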